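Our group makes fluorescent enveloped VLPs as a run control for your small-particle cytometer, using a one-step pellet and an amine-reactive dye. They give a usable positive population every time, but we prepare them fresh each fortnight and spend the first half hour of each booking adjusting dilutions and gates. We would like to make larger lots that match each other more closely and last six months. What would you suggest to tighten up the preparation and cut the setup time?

Make one large lot and freeze single-use aliquots at a fixed concentration. Replace pelleting, which causes aggregation, with ultrafiltration and size exclusion. Label at fixed particle and dye concentrations, pH and time, then remove free dye on a second column. If green fluorescence suits, Gag-GFP particles avoid labelling variation altogether.

Snap-freeze in filtered HEPES-buffered saline with 5–10% trehalose, in low-binding tubes, and store at −80 °C. Six months is realistic, but confirm count and median fluorescence after freezing and at one, three and six months.

Run one dilution series per lot, choosing a dilution where counts scale linearly and brightness stays constant. Save the settings and gates, and compare each new lot with the old using calibration beads. Each booking then needs only beads, a buffer blank and one thawed aliquot.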